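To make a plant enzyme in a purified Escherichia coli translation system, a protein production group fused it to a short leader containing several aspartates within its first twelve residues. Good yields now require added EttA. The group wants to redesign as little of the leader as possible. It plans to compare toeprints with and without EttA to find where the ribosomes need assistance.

Consider what can happen to a ribosome at a difficult codon. If it waits, it blocks primer extension and gives a band. If it moves on, it gives little signal. If it falls off, as probably happens with some acidic nascent peptides, it also gives little signal. Failure and successful rescue can thus look alike, and the planned comparison may miss the site.

Detection then requires keeping the vulnerable ribosome on the message. EttA binds ribosomes with an empty E site and hydrolyses ATP to leave. Replacing both catalytic Walker B glutamates with glutamines gives EttA-EQ2, which stays bound. Although it holds some ribosomes at the start codon, enough can escape to be caught further along. Since an inhibitor can create unrelated stops, each stop must also be shown to require the acidic residues. The procedure follows from these needs.

1. Purify EttA and EttA-EQ2. Repress the mutant until induction, because it arrests bacterial growth.
2. Make a second template with the leader's aspartates changed to asparagines.
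3. Translate each template with buffer, EttA or EttA-EQ2, starting at 5 µM protein, and toeprint all six reactions.
4. For each template, add a sequencing ladder, a ribosome-free control and an initiation marker made with retapamulin or thiostrepton.
5. If the mutant gives only the initiation band, try lower concentrations.
6. Keep only internal bands that vanish from the identically treated neutralised template. Their P-site codons lie about 15–16 nucleotides upstream.
7. Read a buffer band cleared by EttA as a rescued stable stall. A band absent with buffer but present with the mutant suggests an unstable complex, and a weaker band there with active EttA is compatible with rescue.
8. Test individual substitutions in a reporter before redesigning, since the P site may fall beside the causal residue.

That last check matters because the approach rests on qualitative evidence from few templates. Establishing drop-off would take a separate assay, such as detecting released peptidyl-tRNA.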